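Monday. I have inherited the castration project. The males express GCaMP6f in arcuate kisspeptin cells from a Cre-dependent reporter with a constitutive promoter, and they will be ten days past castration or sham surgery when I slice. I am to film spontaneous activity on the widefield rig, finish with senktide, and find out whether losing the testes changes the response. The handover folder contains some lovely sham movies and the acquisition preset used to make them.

Each pixel's value depends on illumination, indicator amount and calcium, including calcium between events. The promoter therefore cannot guarantee equal brightness. My castrates could be severalfold brighter at rest, even with similar protein and no extra events, so that sham preset could clip their senktide peaks. I will try senktide on pilot slices from both groups first. If no setting serves both, I will fix exposure and gain, lower the light for castrates until the baseline histograms match, and confirm that peaks stay below saturation. I must also log the delivered power.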